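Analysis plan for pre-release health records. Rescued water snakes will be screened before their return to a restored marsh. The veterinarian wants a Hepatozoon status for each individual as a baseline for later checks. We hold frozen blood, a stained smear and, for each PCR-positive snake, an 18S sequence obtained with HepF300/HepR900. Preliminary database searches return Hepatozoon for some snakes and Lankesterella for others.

Copying these matches straight into the records could list co-infected snakes as free of Hepatozoon, and an old infection might later look newly acquired. The primers favor eimeriorinids, including Lankesterella, enough to give a clean read while Hepatozoon is also present.

Every Lankesterella read will therefore be entered as positive for that genus, with Hepatozoon status unknown. We will test those snakes with the hemogregarine-specific HEMO primers and sequence the products. A verified product will count as positive, and gamonts on the smear will also establish hemogregarine infection. A negative smear will leave the status open. We will write "not detected" only when the independent PCR is negative and no other method is positive.

The group summary will give a range from positives divided by all snakes to positives plus unresolved cases divided by all snakes. A Hepatozoon read will not be taken to exclude Lankesterella.

Because the evidence for masking is sparse and may not carry over to these snakes' parasites, we will also sequence products from prepared mixtures of both templates.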